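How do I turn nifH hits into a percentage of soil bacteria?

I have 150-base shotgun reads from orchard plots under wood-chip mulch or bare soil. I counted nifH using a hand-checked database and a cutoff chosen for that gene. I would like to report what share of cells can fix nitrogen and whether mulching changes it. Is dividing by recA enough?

Your numerator needs attention first. A read covers only a small piece of a protein, so relatives of NifH with other jobs can pass your cutoff however clean the database is. When true carriers are rare, a lone marker can run severalfold high, even tenfold, and hide or reverse a treatment effect.

Add nifD and nifK, confirming their co-occurrence and copy numbers in reference genomes. Search each separately and calculate:

Prevalence = (hits ÷ gene length ÷ mean copies per carrier) ÷ mean(hits ÷ gene length) of several universal single-copy genes.

The three estimates should match within each plot, allowing for counting error and scatter among the single-copy genes. They should also come from the same lineages. If a group is plentiful only in nifH, search its reads against a general protein database, and recalculate with lineages that all three genes support.

Claim a mulch effect only when every subunit shows it. If they still differ, publish all three and lean toward the lower, taxonomically sensible values, remembering that sparse references can cause undercounting. Even agreement shows only the capacity to fix nitrogen.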